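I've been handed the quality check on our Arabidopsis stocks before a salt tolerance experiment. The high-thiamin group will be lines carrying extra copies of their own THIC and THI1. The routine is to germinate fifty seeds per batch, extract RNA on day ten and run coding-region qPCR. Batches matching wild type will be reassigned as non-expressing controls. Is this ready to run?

The rule treats an unchanged total as proof that nothing within it has changed. But a strong shift in one portion can be diluted or offset by the rest. I remember that whole-cell assays miss the suppression of the signalling protein Rho at a cell's bottom membrane, because active Rho elsewhere fills out the reading.

My primers would mix transgenic messages with native ones. I could put vitamin-rich plants in the control group and so understate any benefit under salt.

The routine needs changing. With both transgenes present, totals can resemble wild type while free thiamin is more than ten times higher. Native THIC and THI1 are probably both reduced, despite the latter having no riboswitch. I'll add construct-specific transcript assays, checking that wild type is negative, and measure free thiamin and both phosphorylated forms individually from the same plates. A batch will become a control only if it lacks transgene RNA and has a wild-type vitamin profile.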